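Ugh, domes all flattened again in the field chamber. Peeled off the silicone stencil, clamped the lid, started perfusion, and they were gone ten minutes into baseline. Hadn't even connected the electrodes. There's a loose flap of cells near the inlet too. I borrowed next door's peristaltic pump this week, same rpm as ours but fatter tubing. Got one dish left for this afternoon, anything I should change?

Turn the pump down. Fatter tubing delivers more per revolution, and that inlet flap suggests the flow lifted the sheet and drained the domes.

- Match your old flow rate. With a similar pump head, twice the bore needs about a quarter of the rpm, but confirm by weighing a few minutes of outflow.
- Prime out bubbles, check that the outlet is clear, and test on a blank dish.
- Peel the stencil slowly under medium and clamp gently with the outlet open, since either step can also tear the sheet.

Check the domes after peeling, after clamping and after ten minutes without flow, then ramp up over five minutes. If an edge lifts or they sag before perfusion, return the dish to the incubator, as domes often reform in a day or two.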